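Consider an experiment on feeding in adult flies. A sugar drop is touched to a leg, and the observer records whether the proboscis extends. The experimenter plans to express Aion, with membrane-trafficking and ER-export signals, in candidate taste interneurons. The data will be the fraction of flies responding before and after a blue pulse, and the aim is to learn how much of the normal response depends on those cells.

Let B be the normal response probability, and let C be the amount lost when the neurons are fully silenced. Ideally, unlit flies respond at B and lit flies at B − C, so subtraction gives C.

Now suppose that merely carrying the opsin removes a fraction f of that contribution. Dark leak and protein overload are plausible causes, though neither is proven. In this simple model, unlit flies respond at B − fC, while fully silenced flies still respond at B − C. Their difference is (1 − f)C. If half the contribution is already gone, the measured effect is halved, yet it may remain significant.

The light comparison cannot separate f from C. We need an independent measure of B, and expression low enough to bring f near zero. The procedure follows from these needs.

1. Start Aion with these signals at 5xUAS, because 20xUAS can disturb unlit behavior. The risk depends on the protein, so if using KCR1, start with its validated 20xUAS lines.
2. Estimate B from driver-only and effector-only flies. Compare it with retinal-fed experimental flies that have had no activating light.
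3. If there is a gap, exclude stray light, which slow channels integrate over minutes. Close Aion with 595 nm light and retest. Reduce expression if the gap survives.
4. Measure responses before opening, after opening, and after closing. Try about 5 seconds of 460 nm light at 8 mW/cm² initially. Benchmark against GtACR1 or Kir2.1 under the same driver, since incomplete silencing also shrinks the difference.
5. Retain the lowest tested expression with a normal baseline, adequate inhibition, and recovery. Add UAS copies only if inhibition is weak despite sufficient retinal and light, keeping the landing site fixed and repeating step 2.

The case for 5xUAS rests on one larval neuron type. It supplies no value of f for adult taste circuits, so these measurements must decide.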